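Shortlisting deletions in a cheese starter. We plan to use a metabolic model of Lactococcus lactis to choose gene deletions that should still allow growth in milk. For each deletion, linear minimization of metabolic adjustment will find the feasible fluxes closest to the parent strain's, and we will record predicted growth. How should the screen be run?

Multiplying a reaction's coefficients by θ divides its flux by θ, reweighting any flux sum. In yeast this can switch predicted lethality, so check Lactococcus.

1. Multiply a few competing reactions by different factors (0.01 to 100), dividing their bounds and reference fluxes accordingly to preserve the chemistry.
2. Rerun several deletions, comparing optimal growth and flux ranges in original units, because ties can mislead.
3. For scale independence, which alone doesn't establish accuracy, minimize summed absolute changes in intracellular metabolite turnover (coefficient times flux, totaled over producing directions). Switch to this if the ranges shift.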